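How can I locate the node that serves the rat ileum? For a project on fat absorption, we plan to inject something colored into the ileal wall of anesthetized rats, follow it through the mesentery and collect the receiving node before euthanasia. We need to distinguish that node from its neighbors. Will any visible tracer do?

Most people would reach for Evans blue or Chicago blue, then perhaps India ink. In mouse intestine, both blues spread too far to tie a node to a segment, and Pelikan India ink does not visibly drain. AMI black Chinese calligraphy ink remains compact and marks one or two nodes within seconds. The ink evidence is qualitative, with a single product of each type, and comes from mice, so treat AMI as the first thing to try in rats and check it in your first animal.

Under your approved rat anesthesia and analgesia, expose the ileum and keep it moist. Borrow the mouse volume, injecting 10 µl of ink as supplied beneath the serosa through a 29G needle held flat, bevel up. Repeat if you get no pocket. A good pocket that spreads or fails to drain calls for another dilution or product.

The result to look for is a tight deposit with one or two darkened nodes at 1 minute. When you see it, collect those nodes separately and use that procedure for the remaining rats.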